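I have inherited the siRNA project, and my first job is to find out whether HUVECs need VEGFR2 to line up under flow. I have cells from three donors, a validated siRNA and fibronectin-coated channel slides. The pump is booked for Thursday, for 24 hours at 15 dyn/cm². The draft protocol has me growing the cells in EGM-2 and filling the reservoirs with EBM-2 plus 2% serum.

I need to rethink those reservoirs. In that medium, VEGFR2-depleted HUVECs align and elongate normally, even though shear phosphorylates the receptor in controls. In M199, depletion impairs both responses, with or without growth supplements. I will therefore split each donor's control and knockdown cells between the two bases, both with 2% serum, switching four hours before identical shear. Tie-2 siRNA, which impairs the response in either, will be my positive control. Evidence for this medium effect is still narrow, so I will test the medium-by-knockdown interaction before calling VEGFR2 dispensable.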